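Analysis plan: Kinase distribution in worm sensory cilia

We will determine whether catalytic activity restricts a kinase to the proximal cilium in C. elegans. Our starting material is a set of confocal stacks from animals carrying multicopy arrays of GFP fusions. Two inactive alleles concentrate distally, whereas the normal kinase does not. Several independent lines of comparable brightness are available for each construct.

Rationale: These images record the joint behavior of kinase and fluorophore. Arrays overproduce the fusion, and an inactive kinase may reach a local concentration at which weak GFP interactions retain it. The active kinase might never get there. Both alleles and all lines share GFP, so their agreement leaves this possibility open. Its likelihood is poorly known, and we will test it directly.

Primary comparison: We will remake the normal and inactive kinases with mScarlet, an unrelated monomer, without altering promoter, linker or tagged terminus. We will select similarly expressing lines and require the normal fusion to rescue the null. From base-to-tip profiles, we will calculate (tip − background)/(shaft − background) and assess the genotype difference under each tag against variation between lines. A transport marker in another color will show whether the machinery also accumulates.

Decision rule: We will attribute distal enrichment to lost activity only if it survives retagging. Enrichment confined to GFP will be reported as a likely artifact, with a small epitope at the native locus used to resolve the disagreement.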